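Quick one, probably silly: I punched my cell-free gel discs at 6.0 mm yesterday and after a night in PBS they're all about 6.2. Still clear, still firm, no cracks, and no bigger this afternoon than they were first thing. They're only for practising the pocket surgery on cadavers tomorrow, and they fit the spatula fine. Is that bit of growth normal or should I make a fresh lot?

That's normal, so there's no need to make a fresh lot. Hydrogels usually take up a little water in PBS, and 6.0 to 6.2 mm is only about 3% in diameter. Yours have stopped growing and are still clear and firm, which is just what a gel that has finished swelling looks like.

For tomorrow:

1. Leave them covered in PBS in a closed tube or dish, in the fridge if the gel tolerates cold.
2. Take them out one at a time, since they dry and get tacky quickly, and wet the spatula so they slide off.
3. Make each pocket slightly wider than the disc and deep enough that it sits clear of the incision.

Bring a few spares, as clear discs are easy to lose. A drop of food colouring in the PBS tonight will make them easier to see in the pocket.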